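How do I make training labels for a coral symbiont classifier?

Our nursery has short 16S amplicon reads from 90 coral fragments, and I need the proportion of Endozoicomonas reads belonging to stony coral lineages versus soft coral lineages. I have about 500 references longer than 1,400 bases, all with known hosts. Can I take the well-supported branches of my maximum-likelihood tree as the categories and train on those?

Rebuild the categories first, because your proportions will inherit their errors. Endozoicomonas can have divergent 16S paralogs, so two strongly supported branches may represent genes from the same bacterium. Your classifier would report them as different symbionts.

Compare your references with separate gene copies from complete genomes or cloned isolates. Blocks that differ within a strain and recur across strains define the copy types. No established identity cutoff does this for you. Type every reference, put uncertain ones aside, and retain the commonest type. You might lose around a third, so tally losses by host and give any substantial second type its own analysis.

Next, realign with outgroups and take the strict consensus of maximum-likelihood, parsimony, and Bayesian trees. Even after filtering, methods may conflict over roughly two-thirds of splits. Only surviving clades should become labels, and only for broad host groups.

Finally, remove other copy types from your reads, flag reads that miss the diagnostic positions, and run a naive Bayesian classifier at 80% confidence. Report unassigned reads separately, since they may just be uninformative.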